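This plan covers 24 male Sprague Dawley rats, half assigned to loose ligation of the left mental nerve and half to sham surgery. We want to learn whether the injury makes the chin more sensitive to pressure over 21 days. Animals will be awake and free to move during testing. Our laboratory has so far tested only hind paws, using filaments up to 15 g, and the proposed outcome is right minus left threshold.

Extend the filament set to 40 g and test while the rats eat from your fingers. Feeding exposes the chin and curbs investigation, but thresholds then average around 16–32 g, beyond our present kit.

**Training.** Spend about 12 days teaching continuous eating of sweet biscuit while rearing. Take it away at once after snatching, which resembles withdrawal. Let submissive rats have a cagemate present. Obtain three baselines within the filament range. Allow for excluding about 5% that refuse food or always respond to the weakest filament.

**Sessions.** Test on days 4, 7, 11, 14 and 21, never the first postoperative day. With ethical approval, fast overnight, test in the home cage next morning, and feed afterwards. Hold fasting and rewards constant.

**Stimulation.** Use 1.6, 2, 4, 8, 15, 26, 33 and 40 g, beginning at 8 g. Press perpendicularly, away from the midline, until the filament just bends. Flinches and fast withdrawals are positive, whereas slow turning or sniffing is negative. Repeat unclear trials. Go down after a positive and up after a negative, gathering six responses around threshold per side. Assign and flag 40 g if nothing works.

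**Calculation.** The threshold in grams is 10^(X + kδ), where X is log10 of the last force, δ is 0.20, and k comes from Dixon's table. Lacking the table, fit a cumulative normal against log force with standard deviation 0.20 and use its midpoint.

**Primary outcome.** Replace right minus left with each side's change from baseline, compared with shams. The uninjured threshold can roughly double while the injured one holds steady, falsely suggesting hypersensitivity.

**Limits.** Evidence is sparse and covers only males over three weeks, so inspect both time courses. Mechanical hypersensitivity may never appear. Also time one minute of grooming after an ethyl chloride chin swab in fed, resting rats, including day 11, since cold sensitivity may be brief.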